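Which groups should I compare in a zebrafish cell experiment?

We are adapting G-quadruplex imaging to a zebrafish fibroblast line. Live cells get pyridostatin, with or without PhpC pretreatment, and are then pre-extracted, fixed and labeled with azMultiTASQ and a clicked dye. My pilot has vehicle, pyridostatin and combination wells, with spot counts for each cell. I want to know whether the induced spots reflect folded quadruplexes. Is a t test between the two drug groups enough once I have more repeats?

You need a fourth well containing only PhpC, because that is the reference for your combination. With this protocol, the destabilizer can actually add spots, modestly in the nucleus and severalfold outside it. Your two drug groups could then look identical even if most of the pyridostatin response had been blocked. Support for this comes from little data, and other probes can show a decrease, so find out what your fish cells do.

In every repeat, run vehicle (V), pyridostatin (L), PhpC (P) and the combination (PL). Give 20 µM PhpC a one-hour head start, then add pyridostatin for four hours. Try 2 µM first, aiming for the lowest subtoxic dose that works reliably.

Take mean counts for nuclei and cytoplasm separately, and report P/V. Provided L/V is clearly above one, compute R = (PL/P)/(L/V) per repeat and run your t test on log R against zero. An R below one suggests suppression, as long as the absolute gain also shrinks (PL − P < L − V) and spots have not merged. Merely finding no significant difference between PL and P is insufficient.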